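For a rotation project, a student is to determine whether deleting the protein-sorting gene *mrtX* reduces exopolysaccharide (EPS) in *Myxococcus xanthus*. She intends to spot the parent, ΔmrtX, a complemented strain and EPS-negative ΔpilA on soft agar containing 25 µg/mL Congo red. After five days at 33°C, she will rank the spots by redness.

A spot's appearance depends on growth as well as EPS, and Congo red at this dose holds back ΔmrtX more than its parent.

**1. What would a faint, sparse mutant spot say about EPS?**

It would leave the matter open, since poor growth can pass for poor production. With calcofluor white and trypan blue, ΔmrtX has no detectable EPS defect.

**2. Would a red complemented spot settle it?**

No. Returning the gene also returns dye resistance, so she should expect rescue whether or not EPS was ever reduced.

**3. How should she redesign the experiment?**

She should spot all four strains on 0.5% CTT, 0.5% agar containing 50 µg/mL calcofluor white, 20 µg/mL trypan blue or no dye. The substitutes cannot be assumed harmless, so each strain must grow about as well on them as on plain agar. Once that is confirmed, she should read calcofluor under ultraviolet light and trypan blue by color. If the mutant resembles the parent and ΔpilA stains weakly, she should write "no detectable EPS defect."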